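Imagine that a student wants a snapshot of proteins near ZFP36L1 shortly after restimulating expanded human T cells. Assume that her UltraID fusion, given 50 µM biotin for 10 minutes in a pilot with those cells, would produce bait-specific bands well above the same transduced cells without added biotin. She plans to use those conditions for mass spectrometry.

**1. When is heavier labeling called for?**
Expanded primary human T cells ordinarily show no clear labeling after the standard pulse, so the usual starting point is 500 µM for 16 hours.

**2. Which fact decides her case?**
Her pilot labels clearly above its no-added-biotin control. The brief pulse therefore works in her cells, beyond any background from the medium.

**3. What should she do?**
Longer labeling would blur her snapshot. She should keep 50 µM for 10 minutes, with UltraID-GFP and solvent-only controls at the same activation state.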